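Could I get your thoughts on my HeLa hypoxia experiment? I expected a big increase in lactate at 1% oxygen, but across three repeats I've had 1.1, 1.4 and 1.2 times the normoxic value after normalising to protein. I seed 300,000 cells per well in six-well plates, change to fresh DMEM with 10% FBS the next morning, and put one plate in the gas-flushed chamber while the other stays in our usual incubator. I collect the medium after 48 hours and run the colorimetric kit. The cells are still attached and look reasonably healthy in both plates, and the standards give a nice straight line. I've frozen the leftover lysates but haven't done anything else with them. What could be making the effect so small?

The likeliest problem is that 48 hours is too long. At that seeding density, HeLa cells become confluent and can make themselves locally hypoxic even in the normal incubator. With low-glucose DMEM, both plates may also exhaust their glucose and reach the same lactate ceiling. Acidifying medium can narrow the gap too, because it lowers intracellular pH and slows glycolysis in the faster plate first. Sensitivity varies between lines, so check the medium pH promptly at collection and, if it's low, see whether extra buffering widens the gap. Seed about 150,000 per well, expose for 16 to 24 hours, then change to medium pre-equilibrated at each oxygen level and collect after 4 to 6 hours.

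Next, check that your samples fall within the standard curve, since straight standards don't rule out saturated samples. Try 1:20, 1:50 and 1:100 dilutions. FBS contributes both lactate and LDH, so subtract a cell-free medium blank and deproteinise with a 10 kDa filter.

The chamber may also be above 1%. Flush at about 20 L/min for 4 to 5 minutes, repeat after an hour to clear oxygen released from plastic and medium, and put an oxygen meter inside if possible.

Before repeating, blot your frozen lysates for CA9, which survives reoxygenation far better than HIF-1α. Strong induction points to timing or the assay, little in either plate points to the chamber, and plenty in both suggests crowding.

Include 1 mM DMOG in normoxia as a positive control next time. HeLa cells are already very glycolytic, so 1.5 to 2 times would be a respectable result.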